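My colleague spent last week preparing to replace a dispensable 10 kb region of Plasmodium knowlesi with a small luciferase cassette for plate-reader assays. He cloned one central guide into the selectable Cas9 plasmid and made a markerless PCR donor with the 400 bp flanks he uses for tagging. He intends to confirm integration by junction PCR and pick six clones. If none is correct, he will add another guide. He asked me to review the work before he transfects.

Rebuild the donor with arms of at least 800 bp and keep the guide. His tagging arms work because they adjoin the break. Here each lies 5 kb away, where 400 bp may leave only about one survivor in seven edited. Six clones would then all be negative about 40% of the time. Doubling the arms should bring the edited share to around half.

A single cut can suffice because Plasmodium lacks canonical end joining, so cut parasites generally use the donor or die.

He should attach the arms sequentially with nested primers, stay within about 6 kb, and allow two to three weeks for recovery. Neither bulk luminescence nor a junction band gives the edited fraction, p. He can estimate it by digital PCR, from the loss of the deleted sequence relative to an untouched locus. He should then screen at least ln(0.05)/ln(1 − p) clones, probably 8-12 with spares, for both junctions and loss of the region. That measurement matters because these expectations have little support across different loci.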